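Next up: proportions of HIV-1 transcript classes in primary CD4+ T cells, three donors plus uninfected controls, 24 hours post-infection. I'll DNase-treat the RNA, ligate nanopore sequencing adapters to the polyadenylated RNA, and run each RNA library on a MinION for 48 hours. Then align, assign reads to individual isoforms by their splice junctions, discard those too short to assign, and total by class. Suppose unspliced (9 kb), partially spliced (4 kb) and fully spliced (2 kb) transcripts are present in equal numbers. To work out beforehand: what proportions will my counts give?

I need to follow what happens to one molecule. Direct RNA sequencing starts at the poly(A) tail and moves towards the 5′ end. All three HIV-1 classes share their 3′ end, so a read only becomes assignable once it reaches the distinguishing sequence upstream. Any break in the RNA or premature end to the read can prevent that.

How unequal is the requirement? A fully spliced isoform needs nearly 2 kb of continuous read, and a partially spliced one nearly 4 kb. Unspliced RNA needs roughly 4.5 kb to reach unique gag-pol sequence, or almost 9 kb if I require it to cross the major splice donor. Discarding short reads therefore removes the longer classes preferentially.

Is that enough to matter? As a rough illustration, I'll suppose half the reads are lost with every 2 kb. About 50%, 25% and 4% of the 2, 4 and 9 kb molecules would be read completely, giving proportions near 63%, 31% and 6%. Accepting any gag-pol read as unspliced would give about 52%, 26% and 22%. All three donors would share this bias, and uninfected controls wouldn't reveal it.

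So I expect fully spliced RNA to be well above a third, partially spliced to be intermediate and unspliced to be undercounted, with exact values depending on RNA integrity and assignment rules. To recover the true proportions, I would estimate length-dependent loss using polyadenylated 2, 4 and 9 kb standards added at extraction, and check the totals by class-specific RT-digital PCR.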